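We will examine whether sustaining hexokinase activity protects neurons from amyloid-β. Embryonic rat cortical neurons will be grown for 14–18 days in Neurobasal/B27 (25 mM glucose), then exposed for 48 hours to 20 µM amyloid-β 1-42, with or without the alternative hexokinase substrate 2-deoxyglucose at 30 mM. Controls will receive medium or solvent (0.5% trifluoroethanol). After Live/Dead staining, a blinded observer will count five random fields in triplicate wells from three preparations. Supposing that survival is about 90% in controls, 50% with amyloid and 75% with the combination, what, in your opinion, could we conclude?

Amyloid lowers survival by 40 percentage points, and adding 2-deoxyglucose recovers 25 of them, or roughly 60% of the loss. The solvent control and blinded counting support that comparison, provided it holds across the three preparations, which are the independent replicates.

At 30 mM against 25 mM glucose, 2-deoxyglucose will restrain glycolysis, so could its own effect on survival create the apparent rescue? Any toxicity would lower survival in the combination wells, making protection look smaller. A general survival benefit has little room to act, because only 10% of control cells die, and preventing all of that could not supply 25 points. Neither possibility explains the improvement.

As for mechanism, hexokinase phosphorylates 2-deoxyglucose, but the treatment also changes glycolytic flux and stress signalling, and survival counts do not distinguish among these actions.

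You could conclude that 2-deoxyglucose substantially, though incompletely, protects these neurons from amyloid-β over 48 hours. That is consistent with your hexokinase hypothesis, without establishing that sustained enzyme activity is the cause.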